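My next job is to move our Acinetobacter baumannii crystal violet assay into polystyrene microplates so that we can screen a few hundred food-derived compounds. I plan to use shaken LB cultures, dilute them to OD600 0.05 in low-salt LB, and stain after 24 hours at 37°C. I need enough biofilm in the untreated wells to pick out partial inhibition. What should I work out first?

Inocula with the same optical density need not make the same amount of biofilm. On glass, this organism produces much more when its starter grows unshaken. Whether that carries over to polystyrene hasn't been established, and I'd like to find out before spending the compounds.

I'll split one culture into two LB starters, matched for vessel and volume, and grow them for 24 hours at 37°C, shaking only one. Each gets diluted to 0.05, with starter volume = 0.05 × final volume ÷ its own OD600. Both go into the actual screening plates, beside medium-only wells. After 24 hours I'll stain them identically and subtract the blanks. I'll do that on three different days.

If the still starter is higher every time, it becomes the standard. If it isn't, I'll choose whichever repeats better. Should there be no time for the pilot, static is my default. Whichever I pick, every compound and every untreated well in the screen will use that one starter condition.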